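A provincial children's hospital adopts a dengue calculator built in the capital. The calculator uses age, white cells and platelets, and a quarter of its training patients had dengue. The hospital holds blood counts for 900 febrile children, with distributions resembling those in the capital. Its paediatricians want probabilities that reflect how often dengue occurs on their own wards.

Most analysts first try to extract prevalence from the blood counts, often by expectation-maximisation (EM). This requires identical predictor distributions at both hospitals, within dengue and within other fevers. Resemblance is insufficient, and EM can report roughly a fifth more dengue than exists. Confusion-matrix inversion shares the weakness. A plain average of predictions can be less biased, yet is drawn towards training prevalence. None is dependable, so prevalence must be measured.

1. Confine the calculator to ages represented in training.
2. Establish prevalence π from recent, representative laboratory diagnoses, or test consecutive children irrespective of score. Allow about 400 for a 95% margin of five percentage points.
3. Convert each prediction p to q by logit(q) = logit(p) + logit(π) − logit(0.25), with logit(x) = ln[x/(1 − x)].
4. Compare calibration plots and deviance before and after on separate confirmed patients. Refit the intercept and slope if miscalibration persists.
5. Select the decision threshold locally.

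Evidence on these errors is limited to simple Southeast Asian models. Comparing EM with your confirmed proportion shows how it behaves locally.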